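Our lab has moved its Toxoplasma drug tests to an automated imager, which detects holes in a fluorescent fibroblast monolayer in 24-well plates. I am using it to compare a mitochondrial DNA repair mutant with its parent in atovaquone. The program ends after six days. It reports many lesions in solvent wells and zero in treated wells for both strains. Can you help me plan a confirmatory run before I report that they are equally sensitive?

Book about twelve days for that run. Your imager detects host cell destruction, so it shares the blind spot of a stained plaque assay: living parasites register as zero until they have grown enough to make a hole. A repair mutant can survive atovaquone and still be below that threshold on day 6.

Allow 4–5 hours for invasion, remove free parasites, and add atovaquone. Leave it on throughout, since a washout would turn this into a recovery experiment. Put solvent controls on their own plate and read them on days 5–7, before lesions merge.

Image one treated plate on day 5 for rapid growth. On days 5 and 7, examine a spare with a high-power objective for groups of healthy vacuoles in unbroken monolayer. Leave the main plates still, then image both strains together around day 12. That timing rests on a single lineage, so adjust it using the spare.

Check that the software's size filter accepts small lesions. Report 100 × treated lesions / solvent lesions for each strain, along with both imaging times.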